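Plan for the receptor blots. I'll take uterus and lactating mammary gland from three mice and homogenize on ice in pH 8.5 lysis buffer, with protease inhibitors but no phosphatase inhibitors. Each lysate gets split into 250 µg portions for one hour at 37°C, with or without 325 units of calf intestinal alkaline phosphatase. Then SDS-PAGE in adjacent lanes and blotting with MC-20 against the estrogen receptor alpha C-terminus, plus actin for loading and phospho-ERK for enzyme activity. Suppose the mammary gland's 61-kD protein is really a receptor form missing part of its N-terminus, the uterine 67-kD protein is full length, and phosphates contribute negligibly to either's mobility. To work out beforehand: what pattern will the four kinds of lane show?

The phosphatase is itself a glycoprotein running at roughly 65–70 kD, close to the receptor. At a few thousand units per milligram, 325 units is roughly 100 µg, depending on the preparation, so it should be obvious on a Ponceau stain. MC-20 should not recognize it, but that much neighbouring protein could bow or dim the receptor bands in treated lanes. Both tissues get the same amount, and the untreated lanes give an undistorted size comparison. It is unlikely to erase a 6-kD gap, so I won't read slight distortion as dephosphorylation.

The expected pattern for all three mice is:

- Untreated uterus will show a band at 67 kD.
- Treated uterus will still show a band at about 67 kD.
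- Untreated mammary gland will show a band at 61 kD.
- Treated mammary gland will still show a band at about 61 kD.

MC-20 detects both forms because both retain the C-terminus, and removing phosphates cannot remove a difference in polypeptide length. Actin should match within each pair. Phospho-ERK should be absent or nearly so after treatment. It may also fade in untreated portions through endogenous phosphatases, and it demonstrates the added enzyme's activity only where some untreated signal survives.

With dephosphorylation confirmed, a persistent gap would argue against phosphorylation as the explanation. It would fit an N-terminally shortened receptor, without by itself identifying the missing sequence.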